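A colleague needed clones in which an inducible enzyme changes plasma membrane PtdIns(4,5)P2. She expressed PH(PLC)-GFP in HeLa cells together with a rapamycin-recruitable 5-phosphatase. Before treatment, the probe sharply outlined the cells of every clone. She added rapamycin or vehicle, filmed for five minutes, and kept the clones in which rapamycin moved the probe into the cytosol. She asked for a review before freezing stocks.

Her selection is sound. This probe misleads when it stays cytosolic despite abundant lipid, as can happen in Arabidopsis roots expressing a human 5-kinase. A lack of recruitment then says little. Here, every clone began with the probe on the membrane, so it was already detecting the pool that she set out to remove. Its release is the standard readout of depletion in these cells. She should divide each cell's membrane/cytosol ratio after treatment by its starting value, confirm that vehicle leaves it steady, and freeze the clones with the most consistent drop.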